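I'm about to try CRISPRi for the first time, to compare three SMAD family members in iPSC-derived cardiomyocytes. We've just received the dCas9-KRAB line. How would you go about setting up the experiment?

I'd first confirm that the line still represses after differentiation, because dCas9-KRAB often becomes silenced. Pilot a validated guide in both iPSCs and cardiomyocytes, looking for at least 80% knockdown. Use the control cardiomyocyte RNA to confirm that all three SMADs are expressed, since targeting a silent gene wastes that arm.

Meanwhile, choose three guides per SMAD from Dolcetto or hCRISPRi-v2, plus two non-targeting controls, checking that they target the promoter used in cardiomyocytes. Keep the best two per gene.

Because SMAD signalling drives differentiation, deliver lentiviral guides afterwards, around day 20. If your line is inducible, you can instead establish guide lines as iPSCs and add doxycycline after differentiation.

Harvest 7 to 10 days later, with and without TGF-beta or BMP as appropriate, using one hour of stimulation for phosphorylation and several for transcription. Measure all three SMADs to catch compensation, and run every guide across three independent differentiations, since batches vary considerably.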